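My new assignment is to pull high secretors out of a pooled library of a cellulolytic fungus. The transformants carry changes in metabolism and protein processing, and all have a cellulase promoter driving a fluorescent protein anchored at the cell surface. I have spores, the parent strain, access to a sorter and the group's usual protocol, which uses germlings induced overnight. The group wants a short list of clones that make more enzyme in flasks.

I first need to ask when these changes would matter. Overnight germlings can reveal altered transcription, but metabolism and protein processing probably become bottlenecks only when enzyme is pouring out. An early sort could make my best clones look ordinary.

So I will grow library and parent on glucose for a day, then induce on cellulose until secretion rises strongly, trying 72 hours first. By then I will have mycelium that cannot pass through a nozzle, which means digesting it into protoplasts. Removing the wall sounds fatal for a surface reporter, yet in Trichoderma reesei enough fluorescence remains for sorting.

I will filter the protoplasts, hold them in 1 M sorbitol and sort at low pressure, taking the tail beyond the parent into stabilized medium. Roughly two-thirds may die, so I will collect triple my target. If there is no tail, I will try an older culture.

The bottleneck explanation is still a hypothesis, and the fluorescence might be intracellular. My short list must therefore rest on flask activity per unit of mycelial protein, compared with a marker-matched parent and random picks.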